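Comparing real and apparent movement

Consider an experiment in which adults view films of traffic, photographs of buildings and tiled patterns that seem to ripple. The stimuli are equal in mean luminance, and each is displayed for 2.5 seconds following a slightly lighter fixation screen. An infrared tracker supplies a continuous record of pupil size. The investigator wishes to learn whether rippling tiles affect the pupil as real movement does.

Score the entire 2.5 seconds. For every trial, subtract the fixation baseline from each sample and average from appearance to disappearance. Although the opening second is often dismissed as light reflex, the shared response may last only about a third of a second. After that, pupils may widen to films while briefly narrowing to illusions. An analysis that begins later catches both curves rising and can wrongly suggest that they behave alike.

Next, measure the direction of the early response. Fit a straight line to diameter between about 400 and 650 ms, and compare each observer's gradients across categories. A falling line exposes constriction even when recovery brings the average back to zero. These times have a narrow evidential basis, so confirm them on your own display, and always present the complete curves.

Finally, investigate the cause. Rearrange the tiles to abolish rippling while preserving luminance, colour, shapes and, ideally, contrast and spatial frequency. Obtain motion ratings after recording, and compare equally steady fixators who did and did not see the same image ripple. Attribute the dip to perception only if these checks support it.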